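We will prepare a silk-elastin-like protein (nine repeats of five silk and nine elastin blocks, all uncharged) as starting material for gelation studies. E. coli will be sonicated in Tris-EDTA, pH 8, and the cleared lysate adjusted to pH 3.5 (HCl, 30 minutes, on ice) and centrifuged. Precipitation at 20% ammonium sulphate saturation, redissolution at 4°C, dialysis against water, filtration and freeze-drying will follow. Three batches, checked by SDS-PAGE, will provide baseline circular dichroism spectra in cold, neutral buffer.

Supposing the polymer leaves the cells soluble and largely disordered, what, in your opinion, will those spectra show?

The question I keep returning to is whether anything in this purification would zip the silk blocks into beta-sheet, because that change would survive dialysis and spoil the baseline.

I doubt the acid step would. The repeats have no charges to neutralise, so pH 3.5 should precipitate many host proteins while barely affecting the polymer, particularly over half an hour on ice.

Salting out and freeze-drying deserve more thought, since both crowd the chains and remove water. However, precipitation at only 20% saturation is probably driven mainly by collapse of the elastin blocks, which reverses on cooling and desalting. Even elastin sequences that redissolve reluctantly should recover during a long, cold dialysis. The silk runs are only about 30 residues each, separated by longer, proline-containing stretches, and their crystallisation generally needs time at high concentration, warmth or a treatment such as methanol. A few nuclei could form, but to change the character of the spectrum, a substantial share of the silk would have to convert and still dissolve. Extensively converted material would more likely be lost on the filter or remain as an obvious residue when the powder is reconstituted.

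So I expect all three batches to give similar, largely disordered spectra, with a strong negative band around 195 to 200 nm and a weak negative shoulder near 220 nm, partly from elastin turns. I would not expect the beta-sheet pattern of a positive band near 195 nm and a dominant minimum near 217 nm. I would keep the dialysis cold and measure freshly dissolved powder. Neither CD nor SDS-PAGE excludes trace seeds that could affect later gelation lag times, but these spectra should serve well as the structural baseline.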